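When you test human ABCD2 or ABCD3 for peroxisomal ATP uptake in yeast, standard oleate culture hides their effect. The readout is octanoate oxidation, which requires ATP inside peroxisomes. In *Saccharomyces cerevisiae* ant1Δ pxa1Δ pxa2Δ, ABCD2 and ABCD3 raise oxidation after growth on ethanol but give no significant gain after growth on oleate. Using oleate alone, you would score both as inactive.

A likely explanation is that oleoyl-CoA, made from oleate, competes with ATP at these transporters. Consistent with this, adding the ABCD1 substrate precursor C22:0 to oleate medium lowers oxidation and peroxisomal ATP in ABCD1-expressing cells. However, changing carbon source could instead alter transporter abundance or which cofactor limits oxidation. Ethanol reveals ABCD2 and ABCD3 either way.

Oleate remains suitable for detecting ABCD1, which raises oxidation more than threefold on it, and for detecting Ant1p by deletion or Pxa1p/Pxa2p in an ant1Δ background. For other ABCD transporters, run both media side by side and keep one that gives a gain over empty vector. Include ABCD1 as a positive control, remembering that its success does not show that a medium suits another transporter. If neither medium gives a gain, verify expression and peroxisomal targeting.

One ethanol medium to use contains 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, and required supplements, without oleate or Tween 80.

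One way to measure oxidation is to resuspend washed cells in 9 g/L NaCl at an OD600 of 1. Dilute them tenfold into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Incubate in sealed vials for one hour at 28°C. Stop with perchloric acid, trap CO₂ overnight in NaOH, then sum the labelled CO₂ and acid-soluble products.

Oxidation also needs CoA, so ATP transport by ABCD2 and ABCD3 remains an inference. Before claiming ATP uptake, check that peroxisomal ATP is higher than in empty-vector cells. First try a peroxisome-targeted ATeam sensor, which works in oleate-grown cells suspended in 25 mM MES at pH 6 with 2% glucose. Use the growth medium that gave the gain, and include nonbinding and cytosolic sensor controls.

To detect ABCD2 or ABCD3 activity in the octanoate assay, grow the cells overnight at 28°C on ethanol instead of oleate, and compare them with empty-vector cells grown in the same medium.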